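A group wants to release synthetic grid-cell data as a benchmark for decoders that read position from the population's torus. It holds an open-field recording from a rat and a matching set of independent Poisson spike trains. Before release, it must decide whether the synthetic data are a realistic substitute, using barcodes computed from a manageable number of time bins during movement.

Recorded spikes arise from spatial tuning combined with shared rhythms. As an idealization, write cell i's expected count as m(t)fᵢ(x), where x is position and m is a common gain. Poisson noise has standard deviation √(mfᵢ), so the signal-to-noise ratio grows as √m.

With evenly spread grid phases, Σfᵢ barely depends on position. Total activity therefore tracks m. The busiest bins carry the cleanest patterns, whereas random bins include troughs that blur the torus.

Now set m = 1, as in the synthetic data. Totals vary mainly by chance, so the busiest bins concentrate noise and random bins give the better torus. Thus neither rule is neutral.

It follows that validation needs both rules on both datasets, say 15,000 bins each, processed identically. It also needs a control with m restored as a rectified sum of cosines at the recorded spectral peaks, normalized to mean one. Report all six combinations over roughly 20 repeats, and call a generator realistic only if it tracks the recording under both rules.

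This mechanism is likely but unproven, and the control checks its prediction.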